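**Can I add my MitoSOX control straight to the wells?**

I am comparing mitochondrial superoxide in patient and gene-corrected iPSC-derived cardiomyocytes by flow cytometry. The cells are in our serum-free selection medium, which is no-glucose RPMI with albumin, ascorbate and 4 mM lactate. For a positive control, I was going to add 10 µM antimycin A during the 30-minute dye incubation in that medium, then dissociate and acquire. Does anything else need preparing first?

No, adding it directly is appropriate. Extra preparation becomes relevant with glycolytic cancer cells given rotenone and antimycin for 4–6 hours. Their glucose supply can keep MitoSOX close to baseline, and a strong response may appear only when the drugs are given without glucose. Your cells are oxidizing lactate in a medium that already lacks glucose, so that masking has no source here.

Add antimycin with the dye as planned, and give a matching well solvent alone. Do this for both genotypes, and keep an unstained sample for background. You can start with 5 µM MitoSOX and reduce it if the staining is not mitochondrial. Wash, dissociate gently, add a viability dye that your cytometer can separate from MitoSOX, and acquire without delay. Keep the exposure brief, since these cells depend on respiration for ATP.

People report varying success with inhibitor controls, so use your first run to check that the median of live single cells rises clearly above solvent. Once it does, carry on with your patient comparison.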